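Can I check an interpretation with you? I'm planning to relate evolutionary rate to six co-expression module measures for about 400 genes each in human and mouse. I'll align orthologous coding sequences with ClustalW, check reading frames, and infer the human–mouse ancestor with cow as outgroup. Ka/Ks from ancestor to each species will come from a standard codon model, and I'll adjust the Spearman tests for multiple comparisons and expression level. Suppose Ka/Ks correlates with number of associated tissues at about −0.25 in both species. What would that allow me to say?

You could say that genes whose modules are associated with more tissues tend to have lower Ka/Ks in both lineages, consistent with stronger purifying selection on broadly used genes. If −0.25 is the adjusted value, the relationship holds after accounting for expression level. It is a modest association, corresponding to about 6% of the variation in ranks, and does not by itself show that breadth causes the constraint.

With about 400 genes, a rough 95% interval is −0.34 to −0.16, treating genes as independent. That would comfortably survive correction for six measures in two species.

Saturation of synonymous sites is worth a thought because Ks is your denominator, but it becomes serious when distances are well above one substitution per site. Human–mouse Ks is typically around 0.5 to 0.6, and you are dividing that between two branches, with the larger share on the mouse side. Cow is also close enough to serve as a useful outgroup. A codon model corrects for repeated substitutions well at these distances, so saturation would neither create this correlation nor materially distort it.

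Finding the same value in both species suggests that the relationship is a shared feature of the two lineages, as expected if orthologs retain similar functions and constraints. Report both coefficients with their intervals and adjusted P values, and describe broader tissue association as accompanying modestly slower protein evolution.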